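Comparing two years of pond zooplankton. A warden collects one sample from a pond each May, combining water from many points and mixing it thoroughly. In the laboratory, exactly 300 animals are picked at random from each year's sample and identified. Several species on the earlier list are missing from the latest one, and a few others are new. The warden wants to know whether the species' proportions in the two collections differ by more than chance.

Counts of this kind arise by drawing a set number of individuals from a mixture, so they describe relative abundance. The customary test pools the two years and reshuffles the individuals.

That procedure causes trouble when totals reflect abundance and the shuffled result is subtracted from a biomass change. The shuffle then reproduces any general decline, and noise must instead be estimated from random halves of each sample. Here both totals are 300 by design, and the question concerns proportions alone. There is no decline in the totals for the baseline to absorb, so the customary test is appropriate.

Calculate the chi-squared statistic for the species-by-year table. Pool the 600 records, deal them randomly into two groups of 300, and recalculate it. Do this 9,999 times. If b shuffles give a statistic at least as large as the observed one, the p-value is (b + 1)/10,000. A small value indicates that the collections differ in composition, although it says nothing about total abundance or biomass.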